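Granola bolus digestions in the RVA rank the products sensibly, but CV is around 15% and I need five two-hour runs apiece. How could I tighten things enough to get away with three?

My best bet is variation in the bolus. Three runs will match your present precision if you get the CV down to about 11.5%, which is a realistic target. I would work in this order.

1. Make the portions alike. A few grams of granola can contain very different amounts of oat, nut and fruit. Gently crush 100 to 200 g to pass a 4 mm sieve, keep the fines and split it with a riffler or by quartering.

2. Standardise the oral step. Use one chewer and a fixed chew count, then weigh each bolus and top up to constant mass with simulated saliva. A mincer with a fixed amylase dose is better if real chewing isn't essential.

3. Fix the timing and pH. Amylase thins starch quickly, so acidify at the same moment each time, using an acid dose established for each product.

4. Reduce noise from lumps. Disperse identically, say for 10 seconds at 960 rpm, and take the median over the final ten minutes. If the bolus rides around on the paddle, replace the burst with three vertical plastic wall baffles (1 × 1 × 50 mm, evenly spaced) for it to break against. Keep the standard paddle and check that nuts don't jam the roughly 1 mm gap. Baffles alter the calibration, so use them for every product you compare.

Overlay your existing traces first. Curves separated from the start suggest portioning or chewing, gradual divergence suggests pH or enzyme activity, and spikes suggest pieces catching the paddle. Keep the spikes, since they roughly track breakdown.

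Try the revised method six times on your most variable product. If the scatter persists, pool several boluses for each run, or use three runs routinely and keep five for products you expect to be close.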